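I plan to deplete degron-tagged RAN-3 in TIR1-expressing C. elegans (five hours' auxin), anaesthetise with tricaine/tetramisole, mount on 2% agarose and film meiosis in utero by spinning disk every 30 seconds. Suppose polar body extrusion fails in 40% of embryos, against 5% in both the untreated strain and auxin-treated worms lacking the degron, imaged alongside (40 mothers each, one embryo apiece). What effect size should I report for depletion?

We have 16 failures in 40 depleted embryos and 2 in 40 for each control, with every embryo from a different mother. Before subtracting, we should ask what else could produce that gap.

Anaesthetic, compression and illumination can disturb meiosis. To explain our result, though, they would have to cause about a third of embryos to fail, and the controls experienced the same handling with only 5% failing. Depletion might make embryos more sensitive to imaging, but nothing here points to that, and it would still be an effect of depletion.

Could the strain or the auxin be responsible? The untreated strain carries the same tag, TIR1 and background, including any leaky degradation, while the worms lacking the degron test auxin itself. Both sit at 5%, so neither offers a plausible explanation for 40%.

We can report that RAN-3 depletion increased polar body extrusion failure by 35 percentage points, from 5% to 40%, with a 95% confidence interval of roughly 17 to 51 points against either control. Give the raw counts and the five-hour treatment alongside. The relative risk is eightfold, but it rests on only two failures per control, so the absolute difference makes the better headline.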